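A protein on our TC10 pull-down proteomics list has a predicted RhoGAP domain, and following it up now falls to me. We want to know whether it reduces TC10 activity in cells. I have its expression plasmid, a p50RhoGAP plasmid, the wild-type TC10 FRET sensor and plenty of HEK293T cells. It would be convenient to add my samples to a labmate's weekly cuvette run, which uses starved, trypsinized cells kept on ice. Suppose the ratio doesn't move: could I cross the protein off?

Above all, I need to measure these cells attached and unstarved. In fixed HEK293T monolayers, the overexpressed TC10 sensor is close to fully active, so an inactivator has most of the range to work with. After the starvation, trypsin and ice of the weekly run, it is already at baseline. That is probably because the cells lose adhesion, although serum withdrawal could be responsible. Either way, a ratio that can't go lower would give me no grounds for crossing anything off. That run is suited to finding activators.

So I'll set up my own plate. First I'll coat the wells with poly-L-lysine and seed the cells. I need three transfections: sensor only, sensor with the binding partner, and sensor with p50RhoGAP. The last is my positive control, because it lowers the TC10 signal in this preparation.

All three groups will stay in serum and get the same handling. When they reach 48 hours after transfection, I'll fix them in the wells with 1.0% formaldehyde in PBS for 15 minutes. I'll wash twice with PBS and read without delay, which means reserving the plate reader before I start fixing.

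For each well, I'll divide acceptor emission by donor emission. I'll look at p50RhoGAP first, to confirm that this plate shows a decrease from sensor only, and then make the same comparison for the partner. If the control falls and the partner doesn't, I'll have a negative result from an assay that was able to say yes. If both fall, I can report that the partner reduces TC10 activity on co-expression, though that wouldn't prove it acts on TC10 directly.

I'll pass on the shared cuvette run and coat a plate today.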